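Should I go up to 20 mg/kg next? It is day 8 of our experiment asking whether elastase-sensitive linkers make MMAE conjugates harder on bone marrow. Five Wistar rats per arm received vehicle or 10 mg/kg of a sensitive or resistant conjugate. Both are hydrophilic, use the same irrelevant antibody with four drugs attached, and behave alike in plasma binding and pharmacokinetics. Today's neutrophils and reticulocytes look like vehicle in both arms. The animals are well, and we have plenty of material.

Stay at 10 mg/kg and keep going. With hydrophilic linkers, a quiet first week is unsurprising, because early suppression appears to depend chiefly on hydrophobicity. Protease sensitivity seems to take its toll over successive doses. Doubling the amount now could add nonspecific injury to both arms and blur the comparison.

Provided your animal protocol allows it, give the second intravenous dose today and the others on days 15 and 22, with vehicle on the same days. Repeat the counts before the last injection and on day 28 or 29. Take sternum and femur on day 29 to assess myeloid and erythroid cellularity. Judge the hypothesis on sensitive versus resistant at those late times.

A gap that opens late and is borne out in the sections points to cumulative injury from cleavage, although it would not single out elastase. Lower the dose if both arms become severely depleted. This timing is only lightly supported so far, and today's counts give you the early reference for checking it in your own animals.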